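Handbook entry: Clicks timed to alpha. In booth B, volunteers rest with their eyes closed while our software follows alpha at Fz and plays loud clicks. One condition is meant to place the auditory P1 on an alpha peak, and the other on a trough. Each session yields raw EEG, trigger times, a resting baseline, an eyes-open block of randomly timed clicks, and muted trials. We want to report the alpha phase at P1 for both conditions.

Estimate this phase causally. Zero-phase filtering with a Hilbert transform blends roughly 200 ms of past and future, so conditions that start opposite can look almost aligned at P1, probably because later evoked activity leaks backward.

1. Find alpha frequency f in the eyes-closed spectrum after removing the 1/f trend, and P1 latency L, in seconds, in the random block. Both vary between people.
2. Set each onset target to (desired P1 phase − 360° × f × L) modulo 360°, with peaks at 0°, because alpha advances while P1 develops.
3. Cut raw windows ending at onset and at L. This matters most, because it excludes everything later.
4. Apply the endpoint-corrected Hilbert transform, which limits edge distortion. Fourier transform each window, zero the negative frequencies and double the positive ones. Multiply by the complex response of a causal 0.75f to 1.25f band-pass, invert, and take the last sample's angle.
5. Judge targeting at onset, before any response. Average exp(i × (measured − target)), using radians. The angle gives bias and the length gives consistency. Around 10° and 0.9 are attainable, though reusing the trigger algorithm flatters both.
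6. Report the causal P1 phases, expecting nearly opposite means. Correct onset phases do not make zero-phase P1 values safe, and a collapse in those values does not mean the clicks missed.
7. Plot both estimates over time. Look for an amplitude dip and phase swing, especially in the trough condition, where evoked activity may cancel alpha and then dominate.
8. Add the mean random-click response to muted trials and rerun both analyses. Zero-phase convergence there shows that no phase reset is needed.

Leakage has not been separated from real resetting against ground truth. Causal filters also lag, so preserved separation shows where alpha was heading without proving that it continued undisturbed.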